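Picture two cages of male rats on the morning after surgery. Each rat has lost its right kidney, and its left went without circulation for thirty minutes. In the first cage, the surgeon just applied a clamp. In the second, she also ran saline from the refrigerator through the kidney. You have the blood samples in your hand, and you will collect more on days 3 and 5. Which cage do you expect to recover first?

Notice how short the ischemia is. Thirty warm minutes gives the cold very little damage to prevent. Creatinine rises on day 1, is falling by day 3, and the necrosis has largely cleared by day 5. So bet on the first cage. With cold saline, you can expect a higher peak and tubules that are still damaged on day 5.

Why? We suspect that cells with failing sodium pumps swell when you exchange their buffered blood for salt water, although that mechanism is unproven. Saline at fifteen degrees is roughly as bad as saline at four. Change to a preservation solution such as histidine-tryptophan-ketoglutarate, however, and injury falls, most of all at four degrees. That is what you should use when you must flush.

Now, the evidence is narrow, and not every laboratory sees this, so test it yourselves. Run both fluids at both temperatures beside sham, clamp-only and vessel-repair controls, keep ischemia times equal, and examine the tubules on days 3 to 5. And do not carry this conclusion over to patients or to long ischemia, where warmth becomes very damaging.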